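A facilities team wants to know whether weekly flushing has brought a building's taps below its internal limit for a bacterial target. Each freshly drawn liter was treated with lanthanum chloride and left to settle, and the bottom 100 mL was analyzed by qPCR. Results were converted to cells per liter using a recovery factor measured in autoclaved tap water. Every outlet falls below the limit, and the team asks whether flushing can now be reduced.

The usual practice is to trust the existing recovery factor, but lanthanum that works in autoclaved water may concentrate nothing in fresh water. These counts could be severalfold too low, so keep flushing and resample. Add 1.68 g of sodium bicarbonate per liter (20 mM), followed by LaCl₃ to 0.2 mM. Mix for 20 minutes and settle for 60. Shifting the pH between 7 and 9 is no substitute. The benefit depends on species and has been tested in few supplies, so remeasure recovery with your target spiked into fresh building water before comparing counts with the limit.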